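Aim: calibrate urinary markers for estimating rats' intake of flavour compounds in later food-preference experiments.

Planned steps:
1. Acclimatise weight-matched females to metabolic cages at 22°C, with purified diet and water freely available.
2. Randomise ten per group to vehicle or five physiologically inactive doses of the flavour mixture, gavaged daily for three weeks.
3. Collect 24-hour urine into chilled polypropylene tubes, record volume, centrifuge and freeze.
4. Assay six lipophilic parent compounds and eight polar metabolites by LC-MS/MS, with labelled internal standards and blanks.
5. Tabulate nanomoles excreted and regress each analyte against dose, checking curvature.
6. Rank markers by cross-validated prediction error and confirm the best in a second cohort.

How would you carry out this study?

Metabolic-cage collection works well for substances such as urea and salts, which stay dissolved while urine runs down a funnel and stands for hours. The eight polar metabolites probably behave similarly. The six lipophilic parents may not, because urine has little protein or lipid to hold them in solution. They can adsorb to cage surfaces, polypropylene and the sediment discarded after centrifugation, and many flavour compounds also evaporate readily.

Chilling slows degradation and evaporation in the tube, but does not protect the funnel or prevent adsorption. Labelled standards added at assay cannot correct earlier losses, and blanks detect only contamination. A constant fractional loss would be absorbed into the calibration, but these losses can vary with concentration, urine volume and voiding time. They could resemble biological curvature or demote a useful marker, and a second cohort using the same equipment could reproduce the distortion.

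A simple recovery test covers that. Even with perfect recovery, though, is amount excreted the best quantity to regress? Multiplying by volume helps only if concentration falls as urine flow rises. Lipophilic parents can re-equilibrate across the renal tubule, so their concentration may barely depend on flow, and multiplication would mostly add scatter. Polar metabolites might benefit, but uniform housing and 24-hour collection already limit differences in dilution, while incomplete collection adds error to the volume. Using nanomoles alone therefore risks weakening many of the calibrations.

The study should proceed, after spiked urine has been run through the cages to check recovery, with one change to the analysis. Fit each analyte against dose as both concentration and amount, bootstrap animals within dose groups to compare the fits, and keep concentration unless amount is convincingly better.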